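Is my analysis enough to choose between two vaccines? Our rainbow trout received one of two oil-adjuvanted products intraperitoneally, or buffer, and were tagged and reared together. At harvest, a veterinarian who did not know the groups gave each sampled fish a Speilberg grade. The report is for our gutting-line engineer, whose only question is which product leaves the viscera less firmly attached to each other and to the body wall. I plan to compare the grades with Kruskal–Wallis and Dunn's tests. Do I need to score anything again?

Best answer: No, your grades suit the question. The Speilberg scale misleads when a low grade is taken to mean that a vaccine caused no side effects. It mainly describes adhesions and includes pigment only at grades 5–6, whereas trout can have pigment with no adhesions at all, including after water-based vaccines. It also misses abdominal fluid and microscopic fibrin.

Your engineer, however, is asking only how firmly the viscera are attached. That is adhesion severity, which is what the scale grades, and you measured it at harvest, when it matters to the gutting line. A separate pigment score or a fibrin stain would not change the answer.

Go ahead with Kruskal–Wallis across the three groups, followed by Dunn's pairwise tests with an adjustment for multiple comparisons. Show the median and the number of fish at each grade out of the number examined, since a few heavily adhered fish may matter more to the machinery than the typical one. Then state whether either product gave milder adhesions at harvest.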